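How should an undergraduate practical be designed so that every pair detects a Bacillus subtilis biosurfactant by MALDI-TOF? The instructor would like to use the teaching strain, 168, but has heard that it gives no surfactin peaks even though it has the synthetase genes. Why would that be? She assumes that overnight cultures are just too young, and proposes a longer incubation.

A surfactin peak requires surfactin, which requires working synthetases, which must first be activated by the enzyme Sfp. Strain 168 shows no surfactin because its Sfp is defective, so waiting longer cannot help. It follows that synthetase genes cannot guarantee a signal, and the class needs a strain whose surfactin has been chemically identified. Grow both strains in Landy medium at 30°C, and compare cell extracts and supernatants at 24 and 72 hours, checking peak identities by fragmentation. Give every pair the proven producer as their positive and 168 as their negative.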